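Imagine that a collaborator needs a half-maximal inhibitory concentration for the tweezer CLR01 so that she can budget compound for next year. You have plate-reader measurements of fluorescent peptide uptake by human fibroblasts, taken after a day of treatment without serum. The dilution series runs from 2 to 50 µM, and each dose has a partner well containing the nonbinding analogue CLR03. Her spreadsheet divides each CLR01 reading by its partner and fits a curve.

Fit CLR01 against vehicle, and use CLR03 only at matched doses that the cells tolerate. The control can be the more toxic compound. In these conditions, expect it to reduce viability above roughly 16.7 µM, while CLR01 remains tolerated at 50. Sick control wells shrink her denominator, so she would underestimate potency. That boundary is thinly supported, so titrate both compounds with MTT and nuclear counts, requiring 90% of vehicle viability. Above the control's limit, keep monitoring viability, and tell her that specificity there is untested.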